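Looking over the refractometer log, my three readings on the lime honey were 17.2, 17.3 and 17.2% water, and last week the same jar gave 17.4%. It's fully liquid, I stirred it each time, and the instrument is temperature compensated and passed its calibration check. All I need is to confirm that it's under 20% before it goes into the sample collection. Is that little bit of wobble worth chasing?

No, it isn't worth chasing. Your honey is comfortably under 20% and can go into the collection.

A spread of 0.1 percentage points within a session and 0.2 between weeks is ordinary for a honey refractometer. Small differences in the drop you take, how long it sits on the prism and how the scale is read or rounded are enough to produce it. Even your highest reading is 2.6 points below the limit, which is thirteen times the whole spread, so more replicates wouldn't change the decision.

You've also covered the things that could make the number misleading. The honey is fully liquid, so crystals aren't skewing it, stirring evens out any wetter surface layer, and the temperature compensation and calibration check take care of the instrument. There's no reason to read last week's 17.4% as a sign that the jar is drying out.

Log it as 17.2% water, the mean of today's three readings, with the date, and leave last week's value in the record as it is. Close the lid tightly before you put it away, since honey takes up moisture from humid air. If it's destined for antibacterial or enzyme work, keep it cool and dark, and freeze a small aliquot now so you have a baseline to compare with later.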